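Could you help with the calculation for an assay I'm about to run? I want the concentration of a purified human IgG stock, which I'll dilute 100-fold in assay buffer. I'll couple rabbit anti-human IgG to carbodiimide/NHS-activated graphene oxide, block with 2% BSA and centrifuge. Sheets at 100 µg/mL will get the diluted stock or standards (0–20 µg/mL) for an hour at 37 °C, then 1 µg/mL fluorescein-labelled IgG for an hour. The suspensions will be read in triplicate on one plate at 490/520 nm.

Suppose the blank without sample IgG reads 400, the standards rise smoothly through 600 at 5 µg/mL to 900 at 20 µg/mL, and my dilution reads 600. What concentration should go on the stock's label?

Let's check the direction first. Graphene oxide quenches fluorescein held near its surface. Unlabelled IgG occupies the antibody sites, leaving more tracer free and fluorescent, so the signal should rise with concentration, as ours does. The curve is not linear, but our sample matches a standard directly. Subtracting the blank gives 200 for both.

Now, what differs between sample and standards? Quenching, light absorption by the sheets and nonspecific tracer binding are shared, since we use the same suspension and plate. The stock's formulation is not shared. Its pH could alter fluorescein's brightness, and detergent or carrier protein could displace tracer from the sheets. Near our reading, the slope is roughly 20 to 40 units per µg/mL, so a 10% error needs a shift of about 10 to 20 units. With purified IgG diluted 100-fold into assay buffer and sheets already blocked with BSA, ordinary formulation ingredients are unlikely to do that.

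The other possible difference is the IgG itself. The rabbit antibody must recognise sample and standard similarly, which is reasonable for intact, purified human IgG against a human IgG standard. A fragment or an unusual monoclonal could need a matched standard, but nothing here suggests one.

So we read 5 µg/mL for the dilution and multiply by 100, giving 500 µg/mL. Provided standards and sample are added in equal volumes, dilution within the assay cancels. We label the stock 0.5 mg/mL.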